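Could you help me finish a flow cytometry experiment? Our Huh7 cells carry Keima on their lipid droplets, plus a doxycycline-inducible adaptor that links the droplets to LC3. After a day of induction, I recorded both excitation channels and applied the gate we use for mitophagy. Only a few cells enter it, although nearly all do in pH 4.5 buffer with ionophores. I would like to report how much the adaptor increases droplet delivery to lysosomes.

Reporting that gate could make an effective adaptor look feeble. Lysosomes crowded with lipid can become less acidic, so your induced sample may be the hardest to detect. The buffer control supplies its own acid and cannot reveal this.

Plot full ratio histograms against an expression-matched adaptor that cannot bind LC3. Then take sister cultures from both arms to a confocal microscope, because whole-cell ratios mix delivery with acidity.

Add tagged LAMP1 and a spectrally separate lipid stain, and identify enclosed droplets in live z-stacks. Set one imaging cutoff at the 99th percentile of droplet ratios in neutralized cells. For each arm, find the fraction above it among enclosed droplets (s), free droplets (b) and all droplets (p). The lysosomal fraction is (p − b)/(s − b). Use enclosure counts if s nears b, and never apply these droplet rates to cytometer events.

Finally, measure surface LAMP1 and six-hour triglyceride release into serum-free medium, since exported droplets escape both instruments. The undercount's size is unknown, so let your measured s decide whether simple thresholding suffices.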